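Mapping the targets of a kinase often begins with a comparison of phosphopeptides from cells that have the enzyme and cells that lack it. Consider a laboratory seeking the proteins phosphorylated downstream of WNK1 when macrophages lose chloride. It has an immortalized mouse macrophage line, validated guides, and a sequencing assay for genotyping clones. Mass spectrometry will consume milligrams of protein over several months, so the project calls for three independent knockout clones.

The map depends first on the choice of parent. WNK1 loss promotes NLRP3 activation, which probably eliminates nulls during cloning, leaving heterozygotes that retain kinase function. One therefore edits macrophages already deficient in NLRP3, ASC or caspase-1, where roughly a fifth of clones may be null. Screen 30–40, establish loss by sequence and immunoblot, and use sibling control clones as the reference. If inflammasome signaling belongs in the map, expand floxed CreERT2 cells and induce deletion just before harvest. Support for these yields is slender, so let the first genotypes guide further screening.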